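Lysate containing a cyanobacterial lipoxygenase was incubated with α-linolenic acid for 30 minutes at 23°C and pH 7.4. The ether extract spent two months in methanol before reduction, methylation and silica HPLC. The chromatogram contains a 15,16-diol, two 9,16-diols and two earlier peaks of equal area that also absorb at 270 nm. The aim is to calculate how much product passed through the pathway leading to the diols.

Let E be the amount of 15,16-epoxytriene formed. Water converts an amount D into diols, leaving S, so E = D + S if other losses are negligible.

Setting E = D assumes that this epoxide disappears as quickly as leukotriene A4. However, some apparently survives both incubation and ether extraction, so S cannot be set to zero.

The survivor then sits in methanol, which slowly attacks C9, the far end of the triene, leaving a hydroxyl at C16. Attack from either face gives two 9-methoxy-16-hydroxy diastereomers in equal amounts, M1 and M2. If R remains unreacted, S = M1 + M2 + R. Therefore, in moles:

E = D + M1 + M2 + R.

To apply this, collect the early pair and examine their trimethylsilyl ethers by GC/MS. After hydrogenation, the predicted C9 fragment is m/z 201 for adducts and 259 for 9,16-diols. Add confirmed adducts to D, reporting them as solvent artifacts. Exclude any diols arising from double dioxygenation.

Survival is inferred from products in one system, and the methanolysis rate is unknown. Unless R is measured, treat the sum as a lower bound.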